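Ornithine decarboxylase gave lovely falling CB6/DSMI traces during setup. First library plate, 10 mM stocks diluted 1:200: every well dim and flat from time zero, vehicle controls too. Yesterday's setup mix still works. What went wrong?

My best bet is the vehicle, assuming your stocks are in DMSO and the setup runs had none. A 1:200 dilution gives 0.5% DMSO, which sounds harmless but is about 70 mM, a huge excess over your micromolar reporter. DMSO binds CB6 weakly, but at that level it displaces most of the DSMI and leaves little for putrescine to dim, even with matched controls. The compounds themselves cannot explain the failed vehicle controls.

To check, put yesterday's working mix, without enzyme, into the same type of plate. Add 0, 0.005, 0.015, 0.05, 0.1 and 0.5% of the actual library solvent, read, then add a saturating putrescine spike. Include today's mix without solvent and dye-only wells with and without it. An immediate drop with solvent, together with a shrinking putrescine response, settles it. Try fresh DMSO alongside in case the library bottle is contaminated.

If today's mix is dim without solvent, remake it, looking for omitted or undissolved CB6 or a buffer change, since sodium, potassium and ammonium ions compete for the host. If it is bright until enzyme goes in, suspect salts or amines in the enzyme stock, or a reaction that finished during plating. Desalt the enzyme or start with ornithine just before reading, respectively. If even yesterday's mix looks dim in the screening plate, check the plate type and reader settings.

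If it is DMSO, aim for about 0.005% or less at detection, letting your titration set the limit, which varies with reporter and buffer. That allows only 0.5 µM compound from your stocks, so for continuous traces, dry down the dispensed compounds and redissolve them in buffer. Alternatively, react without reporter, dilute timed aliquots at least 100-fold into CB6/DSMI and read promptly. Check with matched standards that the diluted putrescine is detectable, remembering that extra ornithine makes competitive inhibitors look weaker.

You can also retitrate CB6 and DSMI with solvent present, as more host may restore some signal at a cost in putrescine sensitivity. Otherwise, use an endpoint assay such as dansyl HPLC. Avoid swapping blindly to acetonitrile or ethanol, which also bind CB6.

Before using more library, run a plate of vehicle, no-enzyme and DFMO-preincubated controls, all at the same solvent concentration. No-enzyme wells should be nearly as bright as solvent-free ones. Test hits without enzyme too, since they may bind CB6.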